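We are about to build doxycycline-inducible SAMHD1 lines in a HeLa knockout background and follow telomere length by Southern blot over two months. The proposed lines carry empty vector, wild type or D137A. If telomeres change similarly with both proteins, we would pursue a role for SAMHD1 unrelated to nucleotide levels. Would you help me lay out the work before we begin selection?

Before anything else, add a line carrying the catalytic mutant D207N as your hydrolase-dead control. Purified D137A is said to be defective, yet its transient overexpression in cycling 293T cells after SAMHD1 knockdown pulls dNTPs below the vector level, though not as far as wild type does. Other groups' findings are inconsistent, and inducible HeLa lines need their own test. If D137A depletes there, a shared telomere change could still be a response to nucleotide levels.

1. Build all four lines in the same backbone and parental stock. Use pools or several clones, since HeLa clones can start with different telomere lengths.
2. Titrate doxycycline to obtain similar SAMHD1 expression, and treat the vector line too.
3. Perform three independent inductions in growing cultures. After 48 hours, measure dATP and blot for SAMHD1 from the same harvest.
4. Continue only when wild type reduces dATP and D207N agrees with vector. Without those two anchors, the D137A value tells you little.
5. If D137A reduces dATP, carry it as a depleting variant. If it agrees with vector at protein levels close to wild type, regard it as nondepleting under these conditions. D207N remains the null in either event.
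6. Collect starting DNA, then sample at matched population doublings. Repeat the dATP assay and blot midway and at the end, since expression can drift over two months.
7. Measure telomeres in every line, including lines with matching pools, because a mutation can alter a downstream function without a corresponding change in dNTPs.

Clone D207N now, and start the long passage series once the four lines have passed step 4.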